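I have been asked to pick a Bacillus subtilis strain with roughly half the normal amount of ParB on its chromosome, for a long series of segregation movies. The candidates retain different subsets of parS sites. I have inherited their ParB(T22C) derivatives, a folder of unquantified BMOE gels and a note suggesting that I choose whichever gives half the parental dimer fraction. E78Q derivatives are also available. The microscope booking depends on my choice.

A T22C dimer records a gate that was closed when BMOE arrived, and ParB can belong to a partition complex without being in that state. With normal CTP hydrolysis, much of it apparently is open. The parent should give barely any dimer despite having all its sites, so looking for half that value means choosing from noise. Every movie would then rest on an arbitrary strain.

Could I use the E78Q set? Its bands would be easy to quantify, but that protein closes largely without parS. It also occupies parS less and spreads further, so I would be changing the very thing I need to measure. E111Q accumulates even more readily as closed clamps off DNA.

Nor can I simply take the strain with half the sites. I have no calibration linking intermediate site numbers to occupancy. I need a direct measurement.

First, I will grow the hydrolysis-proficient candidates alongside the parent and a strain lacking parS. I will use anti-ParB serum for ChIP, on untagged protein where possible, because a tag can cost enrichment.

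Second, I will measure recovery relative to input by qPCR at each parS position, on its flanks and at a distant locus. The parS-free strain sets my baseline, and these values give me a shortlist.

Third, because the request concerns a total, I will run ChIP-seq on the shortlist and both controls, with a spike-in if I can. I will set windows from the actual profiles and sum the background-subtracted signal across all enriched regions. Peak heights would mislead me if the remaining sites spread differently. Dividing each candidate's sum by the parent's gives relative occupancy, and I want a value near 0.5 across replicates.

Finally, I will check that the fraction of fluorescent ParB in foci falls accordingly. If the two measures agree, I can name the strain and book the microscope.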